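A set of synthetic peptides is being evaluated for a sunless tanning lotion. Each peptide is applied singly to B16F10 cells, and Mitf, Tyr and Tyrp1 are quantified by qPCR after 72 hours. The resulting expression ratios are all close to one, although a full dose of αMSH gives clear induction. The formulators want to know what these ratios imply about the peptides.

Retest each peptide with the highest αMSH dose that is inactive alone, roughly 0.2 nM, or in keratinocyte co-culture.

To see why, sketch expression as E = B + k × max(0, gS − T), with baseline B, slope k, signal S, threshold T and peptide gain g. Without keratinocytes, S is near zero, so E = B whatever the gain. The positive control exceeds T unaided. Setting S just below T lets gain lift expression above that of hormone alone.

This model is illustrative and evidence is sparse, so run both conditions.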